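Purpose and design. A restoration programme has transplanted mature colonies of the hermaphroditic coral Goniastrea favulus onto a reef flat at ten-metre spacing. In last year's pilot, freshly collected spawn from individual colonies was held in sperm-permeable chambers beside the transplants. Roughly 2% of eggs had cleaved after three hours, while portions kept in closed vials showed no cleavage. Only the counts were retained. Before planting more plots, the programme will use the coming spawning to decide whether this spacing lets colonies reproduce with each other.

This species can self, and collected eggs carry their parent's sperm. The pilot's 2% is therefore an upper bound on outcrossing and could all be selfing, despite the blank vials. The spacing decision will depend on larval genotypes, which alone identify the sperm source.

1. We will keep each colony's eggs separate, take tissue from all donors and nearby gravid colonies, and log spawning dates and times to identify plausible mates.

2. Every chamber will have a sealed control from the same colony, since self-compatibility may vary. Washed, sperm-free eggs will test for parthenogenesis.

3. We will record fertilisation and cleavage stage in all vessels at about three and six hours. Subtracting the time to first cleavage, measured in a hand cross, will date the fertilisation of two-cell embryos. Late fertilisation after isolation from outside sperm suggests selfing. Evidence that ageing gametes self more readily is sparse, and the second count will check it here.

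4. Embryos will be isolated by the four-cell stage, before they fragment easily, and reared for about 36 hours. Larvae and adults will be genotyped at several hundred filtered SNPs.

5. We will compare paternity assignments from CERVUS and COLONY, with selfing permitted and the mother among the candidate fathers. Both analyses will allow for genotyping error and unsampled fathers, and will be validated on known crosses.

6. Larvae assigned as selfed must carry only maternal alleles and retain about half the mother's heterozygous loci. Retaining nearly all indicates a mitotic clone, while non-maternal alleles indicate outcrossing. Sperm-triggered meiotic parthenogenesis will remain difficult to exclude.

7. We will report outcrossed fertilisation as total fertilisation × outcrossed fraction. If none of n larvae is outcrossed, that fraction's 95% upper limit is roughly 3/n, which is optimistic if few mothers contribute.

Only outcrossed fertilisation will count in favour of ten-metre spacing.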